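A test set for strong responders can score weak ones as zero. I met this twice in today's reading.

Yeast with restored wall chitin grow poorly on the dye calcofluor, but a moderate dose on rich medium misses partial restoration. Buffered synthetic medium reveals it, possibly by increasing chitin. Simply adding dye can inhibit strains with no extra chitin.

Touch sensitivity in rats is measured with calibrated filaments. A feeding rat's chin often needs more force than the paw series supplies, so an animal capable of flinching never does. Both tests can miss a real response.

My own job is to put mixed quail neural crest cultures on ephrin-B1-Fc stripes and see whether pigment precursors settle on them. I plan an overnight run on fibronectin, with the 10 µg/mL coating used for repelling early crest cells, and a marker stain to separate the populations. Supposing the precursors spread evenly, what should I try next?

My coating, like the paw filaments, was picked for another responder. The precursors could be the chin, and I might dismiss them too soon. I can't assume so in quail, but mouse striatal neurons accumulate on EphB1-Fc at 50 µg/mL and not at the 10 that repels interneurons.

I'll therefore run 50 beside 10 before writing "unresponsive". The yeast's change of medium doesn't transfer, but its false positive warns me to match Fc-only controls to each dose in molarity and antibody. Counted separately, responsive precursors should favour the stronger stripes while ignoring those controls.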